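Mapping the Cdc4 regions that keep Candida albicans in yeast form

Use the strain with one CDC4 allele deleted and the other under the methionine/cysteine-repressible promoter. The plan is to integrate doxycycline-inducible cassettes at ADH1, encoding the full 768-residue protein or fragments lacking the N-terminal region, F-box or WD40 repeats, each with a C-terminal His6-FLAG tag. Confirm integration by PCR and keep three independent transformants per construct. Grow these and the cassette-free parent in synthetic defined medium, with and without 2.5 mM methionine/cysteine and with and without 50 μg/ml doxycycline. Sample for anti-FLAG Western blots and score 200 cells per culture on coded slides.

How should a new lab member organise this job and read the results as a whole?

I start with what differs between the cultures besides the missing domain. The tag could impair Cdc4, but the full-length protein carries it too. If that rescues well, the tag is unlikely to explain a fragment's complete failure. Its effect might not cancel for a fragment ending at a new position, so I'd check abundance and stability on the blot.

Methionine/cysteine and doxycycline could also affect morphology themselves. However, all constructs get the same additions, and the parent reveals any doxycycline effect. It would have to mimic or mask rescue to matter, which seems unlikely and would be visible.

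I'd therefore run it as planned: verify the transformants, grow them in methionine/cysteine-free medium, split each into the four conditions, and take blot and slide samples together. I'd read the controls first. Unrepressed cells should be yeast, repressed cells without doxycycline should be filamentous, and doxycycline should restore yeast growth with full-length Cdc4 but not in the parent. Then an expressed fragment that rescues lacks a dispensable region, while one that fails at comparable abundance lacks a required region. A barely detectable fragment that fails is uninformative. I'd expect the F-box and WD40 repeats to be required, with the N-terminal region more likely dispensable.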